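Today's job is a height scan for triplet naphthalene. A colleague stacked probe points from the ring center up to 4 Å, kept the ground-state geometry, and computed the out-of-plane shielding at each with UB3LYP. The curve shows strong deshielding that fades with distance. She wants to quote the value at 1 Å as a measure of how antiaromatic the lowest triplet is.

The label should survive, but I doubt the number will. Every point comes from one UB3LYP calculation, so a smooth curve says nothing about accuracy. For the lowest triplets of small acenes, this functional overshoots full π-space CASSCF by about 10–30 ppm in NICS(1)zz, and naphthalene belongs at the upper end. That happens even when ⟨S²⟩ is almost exactly 2.

Ten π electrons in ten orbitals is affordable, so I will run state-optimized CASSCF-GIAO in Dalton on her geometry with 6-311G(d). This brings in nondynamic correlation. After confirming the state from its symmetry and leading configurations, I will take −σzz at 1 Å, using only the orbital contribution. That is the value to quote, with a remark that CASSCF omits dynamic correlation.

Should Dalton be unavailable, I will repeat her scan with UHF-GIAO in her basis and show both curves. UHF tends to undershoot, so two clearly positive values would support antiaromaticity, although they would not set strict limits on its strength.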